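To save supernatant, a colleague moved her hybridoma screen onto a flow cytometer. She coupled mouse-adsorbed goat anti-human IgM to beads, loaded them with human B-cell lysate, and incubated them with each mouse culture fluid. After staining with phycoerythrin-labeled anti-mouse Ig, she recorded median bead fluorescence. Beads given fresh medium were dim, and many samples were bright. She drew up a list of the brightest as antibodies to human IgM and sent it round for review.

Accepted as it stands, the list could credit cultures with binding human IgM when all they do is secrete mouse IgM. Adsorption, usually on material rich in IgG, can leave goat antibodies that recognize μ chains of both species. These pull mouse IgM onto a bead just as they would onto a plate, and her stain lights it up. Fresh medium cannot expose this, and adsorbing the stain on human IgM cannot cure it.

The essential change is a second readout that is blind to IgM. I recommend the following sequence.

1. Keeping the cross-adsorbed reagents, try unrelated mouse IgM and IgG at culture-like concentrations on loaded beads, unloaded beads, and blocked beads lacking goat antibody. IgM staining that depends only on the goat antibody reveals cross-capture.
2. Prepare beads with F(ab')2 anti-human IgM and rescreen with fluorescent protein G. The present beads are unsuitable because protein G binds whole goat IgG. Fluorescent anti-mouse Fcγ is an alternative, subject to those controls.
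3. Run the broad stain alongside in separate wells, as it is more sensitive across mouse subclasses.
4. Determine each hit's isotype and try it on unloaded beads. Advance those that stain with both reagents and only on loaded beads. Where the broad stain alone is positive, use the isotype to separate weak IgG from IgM.
5. Assess any IgM worth keeping on beads coupled directly to purified antigen, since capture beads cannot sort true IgM binders from bystanders.
6. Verify finalists against pure human IgM and cells with and without it, to exclude co-captured proteins.

The new readout is ready when unrelated mouse IgM leaves beads dim and an established mouse IgG against human IgM makes them bright. This advice extends sparse observations from plates, and antisera differ, so she should repeat step 1 with every lot.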